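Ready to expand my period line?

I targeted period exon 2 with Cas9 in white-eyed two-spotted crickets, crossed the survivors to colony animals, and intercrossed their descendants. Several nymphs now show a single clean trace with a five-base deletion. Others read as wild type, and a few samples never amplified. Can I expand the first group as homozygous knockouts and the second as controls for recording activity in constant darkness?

You could mislabel both groups by going straight from those traces. White-eyed Gryllus bimaculatus can carry a pre-existing period deletion spanning exon 2. Opposite that allele, your edit looks homozygous, and a normal chromosome looks like two normal chromosomes. Breeding such "controls" together can yield animals with absent or weak, long rhythms, much like knockouts.

First, run digital PCR on all intended breeders, comparing exon 2 with a single-copy autosomal reference. Keep the primers and probe clear of your edit. You want a ratio of about 1, since about 0.5 means one copy is missing. Check, too, that both parents of each supposed homozygote carried the five-base change.

Next, revisit the blank samples. If exon 1 and an unlinked locus amplify but exons 2 and 3 repeatedly fail, you probably have deletion homozygotes. Confirm by sequencing cDNA across exons 1 to 16, and house them separately.

Expand through single pairs, rechecking dosage and rhythms in their young. How widely this allele occurs is unknown, and your dosage assay will need validating, ideally with a known carrier.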